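Anion-exchange chromatography is supposed to measure arginine by the peak emerging at its usual time. I've been reading that unwashed glass vials contribute another peak almost exactly there, probably from material shed by the surface. It grows during storage, so old, dilute samples seem especially rich in arginine.

Brain western blots have a comparable weakness. An antibody recognising a domain of amyloid precursor protein sees both secreted and full-length forms, which run nearly together, so secretion can be overestimated. In both cases, one coordinate is being asked to certify identity.

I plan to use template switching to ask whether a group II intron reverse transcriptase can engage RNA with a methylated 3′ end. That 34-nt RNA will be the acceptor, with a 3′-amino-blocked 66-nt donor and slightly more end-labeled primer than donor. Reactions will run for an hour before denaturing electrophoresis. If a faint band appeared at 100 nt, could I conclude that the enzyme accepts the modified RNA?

My evidence would also be just a position, open to anything that arrives there. The switched cDNA is my arginine or secreted protein, and other cDNAs are the uncounted company. As with dilute arginine, a weak true signal would suffer most.

The enzyme can jump into another donor, either internally or at the blocked end, and free primer can apparently initiate at template ends. I could therefore announce that methylated RNA is accepted when none was copied. Nor can I simply change vials: as on the blot, the interference comes from relatives within the sample.

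I'll inspect a no-acceptor lane at 100 nt, then sequence the longer bands from the complete reaction, using amplification that doesn't depend on acceptor sequence. I'll start with about 100 independent reads per region, allowing a few extra junction nucleotides. Only the share showing a properly primed, complete donor copy followed by acceptor will count as switching to the methylated RNA.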